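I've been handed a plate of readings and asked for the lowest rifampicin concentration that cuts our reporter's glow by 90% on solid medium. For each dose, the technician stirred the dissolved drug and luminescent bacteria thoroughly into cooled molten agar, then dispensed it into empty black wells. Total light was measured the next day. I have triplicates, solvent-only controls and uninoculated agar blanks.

Ordinarily I'd compare each well's light with the control, which can mislead when a hydrophobic antibiotic must spread from a colony through agar. Survivors at the wall keep shining and conceal the inhibition, and I'd then want the reporter in broth.

But this drug was mixed throughout before the agar set. Cells at the wall got the same dose as those in the center, and there is no colony competing with them. I'll keep these readings, subtract the blank mean, and report the lowest dose leaving at most 10% of the blank-corrected control signal.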